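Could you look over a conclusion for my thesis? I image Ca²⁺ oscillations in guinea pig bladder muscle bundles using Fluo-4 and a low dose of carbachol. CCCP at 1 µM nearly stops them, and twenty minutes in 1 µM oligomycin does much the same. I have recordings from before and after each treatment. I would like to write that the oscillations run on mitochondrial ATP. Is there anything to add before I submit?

Hold that sentence for now. Oligomycin can generate enough reactive oxygen species (ROS) to quiet oscillations, so your drugs could agree for different reasons. Reports vary, and you need to check this in bladder.

Give vehicle and each inhibitor with or without the mitochondrial antioxidant MitoTEMPO at 10 µM. Compare 1 − after/before between those conditions, using one value per animal, and track both total ROS and superoxide. If MitoTEMPO protects only against oligomycin, part of your apparent ATP effect is oxidative. If inhibition survives with ROS held down, assay ATP before naming it as the cause.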